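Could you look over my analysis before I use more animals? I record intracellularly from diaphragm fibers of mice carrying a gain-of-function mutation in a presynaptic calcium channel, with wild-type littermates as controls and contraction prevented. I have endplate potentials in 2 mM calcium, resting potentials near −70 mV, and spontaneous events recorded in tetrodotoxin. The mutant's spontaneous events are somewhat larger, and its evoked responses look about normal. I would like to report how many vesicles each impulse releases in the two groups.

Hold off on dividing by the spontaneous amplitude. That assumes one vesicle per event, and hyperexcitable terminals may release several together. Tetrodotoxin or calcium removal can eliminate the giant events while leaving the rest inflated. If they average twice the true quantum, you will count half the vesicles. Get the quantum from rare evoked release instead.

1. Keep your mean endplate potential in 2 mM calcium as V.
2. In saline without tetrodotoxin, reduce calcium until about 80% of stimuli fail. Find this concentration separately for each genotype, because a bath that nearly silences wild type may leave the mutant releasing several vesicles. At that failure rate, Poisson statistics predict that about nine successes in ten are single vesicles.
3. Collect about 100 successes, which takes roughly 500 stimuli. Stimulate well above threshold so that the nerve always fires, and accept only responses at the expected latency.
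4. Plot the amplitudes as a histogram. The center of the first peak above the failures is the quantal size, q. Averaging all successes would include doubles.
5. Compute m_low = ln(trials/failures), which describes the low-calcium bath only.
6. For 2 mM calcium, compute m = V/[q(1 − V/D)], where D is reversal potential minus resting potential, about 70 mV for you. This approximately corrects for nonlinear summation. Resting potential and input resistance must be comparable in both baths.
7. Reduce calcium again. Failures should rise while the first peak stays in place. Also divide the mean low-calcium response, with failures as zeros, by m_low. The answer should be near q, and a larger one suggests that vesicles are not released independently.

The evidence for multivesicular spontaneous events is indirect and comes from flies, so let your mice settle it. A mutant first peak matching wild-type minis favors that explanation, while a persistently higher peak suggests larger quanta. Wherever a genotype's minis match its own first peak, the ordinary ratio is adequate.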